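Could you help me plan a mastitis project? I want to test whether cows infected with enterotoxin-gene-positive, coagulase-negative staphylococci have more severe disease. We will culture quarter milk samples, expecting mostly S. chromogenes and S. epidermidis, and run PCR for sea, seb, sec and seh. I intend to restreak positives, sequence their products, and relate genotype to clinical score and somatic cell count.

Your comparison depends most on whether the positive group really carries the genes. Coagulase-negative staphylococci from milk can yield faint, sequence-correct bands when the target is a thousand to millions of times less abundant than in a carrier. Sequencing cannot reveal that shortage. Restreaking removes some traces, but others still register by qPCR after five passages. You could therefore fill the positive group with noncarriers and obscure a real association.

Add these steps before fitting any model.

1. Make fresh DNA extracts, beginning with a few positives that cover your range of band strengths.

2. Run duplicate qPCRs with 100 ng of DNA for each target and for the single-copy gene tufA. Include a verified carrier of each target, a noncarrier, an extraction blank and a no-template control.

3. Inspect the controls. If a negative shows target signal, clean up the workflow and repeat. Interpret an isolate only if its tufA amplifies normally.

4. Average the duplicates and calculate ΔCt = Ct(target) − Ct(tufA). Subtract the carrier's ΔCt to obtain ΔΔCt. With efficient assays, abundance relative to the carrier is about 2^(−ΔΔCt).

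5. Call isolates near or above the reference carriers. Chromosomal sec carriers lie within roughly twofold of it, though that range has not been validated as a cutoff. A ΔΔCt of about ten or more, or an undetectable target, means a noncarrier. Retest anything between from several single colonies.

6. Extend the test to your remaining positives. If you already plan to sequence some genomes, finding the gene there will serve for those isolates.

Make these calls without looking at the clinical scores, and keep unresolved isolates out of the main comparison. Then compare severity between confirmed carriers and noncarriers, placing the trace-positive isolates with the noncarriers.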